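Calcium dyes are meant to show when living cells respond to a stimulus. Injected beneath the kidney's outer covering, however, a dye fills some tubules and leaves the collecting ducts nearly dark, probably for lack of access. Their flat traces resemble inactivity. In general, success on an accessible target does not validate a method for a sheltered one.

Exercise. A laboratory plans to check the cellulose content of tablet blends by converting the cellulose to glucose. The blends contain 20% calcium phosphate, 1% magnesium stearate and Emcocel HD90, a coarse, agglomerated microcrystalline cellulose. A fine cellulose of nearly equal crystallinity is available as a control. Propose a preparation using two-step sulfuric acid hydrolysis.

Solution. The control and the sample differ in how exposed their contents are. A reagent can act fully on the first while missing much of the second. The fine powder corresponds to the well-labelled tubules, and the granule interiors probably correspond to the ducts. A perfect control could therefore accompany a low result, and a good blend could be rejected. Kidney dye can be delivered locally through a pipette, but granules have to be broken open.

This grade can remain incompletely hydrolysed after the standard one-hour swell. Ball-mill and dry the blend, wet 5 mg with 50 µL of 72% acid, and leave it for four hours at room temperature. Add 1.45 mL of water and autoclave for an hour at 121 °C with recovery standards. For the neat cellulose, limited evidence indicates considerably more glucose, no noticeable xylose or mannose loss, and about 93% mass recovery. Blends are untested, so compare one and four hours on a mixture of known composition before judging any batch.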